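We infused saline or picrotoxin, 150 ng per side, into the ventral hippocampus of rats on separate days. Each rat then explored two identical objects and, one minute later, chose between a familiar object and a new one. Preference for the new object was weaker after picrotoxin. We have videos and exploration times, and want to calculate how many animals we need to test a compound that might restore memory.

First derive what that effect size contains. The index is D = (N − F)/(N + F), where N and F are novel and familiar exploration times.

Forgetting raises F. So can poor initial sampling, which leaves less to remember. A rat that is shaking or running may instead lower N. All three routes lower D.

Although published as subconvulsive, this ventral dose can produce seizure signs in most rats and curtail sampling, without aversive stress and even at 100 ng. The last two routes are therefore leading explanations, and a mere anticonvulsant might appear to restore memory.

It follows that you must:

1. Rescore videos for wet dog shakes, facial twitching, wild running, clonus and lost posture.
2. Exclude convulsions and exploration under 5 seconds in either phase.
3. Compare sampling, N and F between treatments, and check whether D tracks remaining signs.
4. Calculate sample size from a deficit that persists without signs or reduced sampling, piloting lower doses if necessary.

Add counterbalanced muscimol too, since even one-minute recognition can require the dorsal hippocampus. Laboratories disagree on these effects, so verify them in your pilot.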